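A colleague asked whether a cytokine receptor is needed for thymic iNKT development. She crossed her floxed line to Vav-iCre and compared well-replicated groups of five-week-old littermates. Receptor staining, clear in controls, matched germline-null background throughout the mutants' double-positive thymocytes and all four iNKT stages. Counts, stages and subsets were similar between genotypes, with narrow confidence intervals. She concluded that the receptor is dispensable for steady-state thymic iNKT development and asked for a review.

Her conclusion is sound. A normal conditional phenotype can mislead when excision comes late, when many cells escape it, or when protein made earlier carries cells through the step that needs it. That is a real concern with a driver such as PLZF-Cre, which only starts working after iNKT development has begun.

Here the receptor was already at null background in double-positive thymocytes, from which iNKT cells are selected, and it stayed there at every later stage. This fits the action of Vav-iCre in early blood progenitors. The cells went through selection and maturation without the receptor, and no receptor-bearing population took over.

She should finish the analysis in the ordinary way. Each absolute count is the population's fraction of live thymocytes multiplied by total live thymocytes. With the mouse as the unit and litter accounted for, she should report mutant-to-control ratios and confidence intervals for total cells, stages and subsets, alongside the staining. Her claim is properly confined to steady-state thymic development, and it needs no further cross.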